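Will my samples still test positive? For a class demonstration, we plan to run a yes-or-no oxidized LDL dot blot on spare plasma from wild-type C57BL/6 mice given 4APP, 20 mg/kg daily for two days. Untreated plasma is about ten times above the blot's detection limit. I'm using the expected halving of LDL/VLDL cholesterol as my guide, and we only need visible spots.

Best answer: You're estimating one ingredient from the size of the whole mixture, which goes wrong when the proportions shift. They may well shift here. With that dosing, the remaining LDL can be nearly twice as oxidized, for reasons unknown, leaving oxidized LDL near the untreated level. Anyone claiming depletion would have to measure it per mL.

To change your answer, though, the error would have to carry the signal below detection, and it runs the other way. Your estimate gives five times the limit, and allowing for extra oxidation gives about ten. Both are clearly positive. Expect visible spots, and load your usual volume.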